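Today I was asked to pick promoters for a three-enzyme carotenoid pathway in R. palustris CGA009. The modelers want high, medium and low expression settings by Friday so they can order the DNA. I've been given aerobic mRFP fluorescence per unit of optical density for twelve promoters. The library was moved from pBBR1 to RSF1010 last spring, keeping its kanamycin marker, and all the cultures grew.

Normally I'd choose by brightness, but dimness here could reflect missing plasmid. Kanamycin can hold pBBR1 mRFP in this strain while letting RSF1010 fall below one copy per chromosome, despite continued growth.

I need qPCR on mid-exponential total DNA from these particular strains, dividing marker copies by dxs copies. Ratios under one mean rebuilding with gentamicin, the better default at 300 µg/mL, and remeasuring before anyone orders DNA. Weak killing is only a suspected cause, so I'll also time wild-type arrest with both drugs and watch antibiotic-free plates ten days for recovery.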